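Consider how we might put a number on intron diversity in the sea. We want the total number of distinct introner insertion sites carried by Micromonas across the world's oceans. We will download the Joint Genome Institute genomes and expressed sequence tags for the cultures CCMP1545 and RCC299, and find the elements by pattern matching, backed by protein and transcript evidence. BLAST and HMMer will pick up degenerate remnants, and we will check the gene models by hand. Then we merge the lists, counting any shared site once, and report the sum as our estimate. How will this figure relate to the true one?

Our figure will fall far below the true one, quite possibly by orders of magnitude. We will have counted the sites in two genomes, whereas the quantity we want is the union of sites across every Micromonas lineage in the oceans.

Introners are mobile, and different lineages have acquired different families at different positions. Our two cultures are distant enough to be separate species, so we expect them to share very few sites. That small overlap tells us that the count is nowhere near saturation: each unsampled lineage could add hundreds or thousands of sites, and variation within populations adds still more, many of them rare. Recovering degenerate remnants and checking gene models will improve our two inventories, but cannot reveal insertions that neither strain carries.

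We might wonder whether the repeats arose in the laboratory, making our count an overstatement. That would require thousands of insertions to become fixed during mere decades in culture, along with enough mutation to turn some into degenerate remnants. This is implausible, and a handful of recent insertions would barely alter the total.

We should therefore report the sum as a catalogue for two strains and a very loose lower bound for the genus. To approach the global number, we need additional isolates and geographically broad metagenomes, with insertions mapped by their flanking exons, so that we can see how quickly new sites accumulate as sampling grows.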